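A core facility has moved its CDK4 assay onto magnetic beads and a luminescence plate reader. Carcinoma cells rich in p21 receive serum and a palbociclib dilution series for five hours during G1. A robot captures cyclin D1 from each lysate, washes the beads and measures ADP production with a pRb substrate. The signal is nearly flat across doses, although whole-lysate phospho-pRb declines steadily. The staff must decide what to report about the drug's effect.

**1. Does the flat signal show that the drug failed?**

No. The washes should remove palbociclib, so the reader measures uninhibited kinase. Cyclin D1-bound CDK4 can also keep its activating T172 phosphorylation at effective doses. Report potency from whole-lysate phospho-pRb divided by total pRb.

**2. Most cyclin D1-CDK4 carries p21 before treatment. Would p21 beads give the same curve?**

They probably would not. Treatment appears to leave active complexes p21-free, so cyclin beads still collect them while p21 beads miss them. Expect activity and T172 phosphorylation to fall on p21 beads. CDK2 or CDK7 inhibition can also cause that decrease.

**3. How should the plate be redesigned?**

Divide each lysate among cyclin D1, cyclin D3 and p21 wells. Report CDK4 recovery, activity per recovered CDK4 and the phosphorylated fraction from two-dimensional gels separately for each capture. Add cells given roscovitine throughout stimulation to confirm that a cyclin-bound loss is detectable. Because redistribution is inferred from limited, qualitative evidence, check that cyclin D1-associated activity survives p21 depletion.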